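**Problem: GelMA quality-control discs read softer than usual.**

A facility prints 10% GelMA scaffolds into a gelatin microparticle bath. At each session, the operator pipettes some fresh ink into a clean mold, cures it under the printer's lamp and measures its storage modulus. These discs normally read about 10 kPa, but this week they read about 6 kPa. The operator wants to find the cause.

Treat this as an ordinary ink, curing or measurement fault. GelMA cured within a gelatin microparticle bath can be over ten times softer than its cast equivalent, probably because incorporated particles melt out. These discs, however, go straight from fresh ink into a clean mold and never touch the bath. They can be compared directly with earlier discs, and no printing correction applies.

Work through the following steps.

1. Confirm the test conditions. Match temperature, strain, frequency, disc dimensions and soaking time to the earlier records. Zero the gap, check that the disc makes full contact, and replace worn sandpaper on the plates, since slip lowers the reading.
2. Check the lamp. Measure its intensity at the sample position with a radiometer suited to its wavelength. Clean the optics, and restore the usual distance and exposure time.
3. Check the photoinitiator. Review its concentration and storage, then prepare a fresh stock protected from light.
4. Check the ink. Verify the weighed mass and final volume, and make sure the GelMA was dry when weighed and dissolved completely. Remove bubbles before molding.
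5. Check the temperature before curing. GelMA that has cooled and physically gelled can cure to a different stiffness from warm GelMA, so keep the waiting time and temperature consistent.
6. Check the lot. If it has changed, cast old and new material side by side and compare their stated degrees of functionalization.
7. Change one factor at a time, then confirm the apparent fix with three independent ink preparations.

Resume work when the discs return to the facility's normal range, and record the cause in the session log. If a new lot proves consistently softer, adjust the formulation or light dose and establish a new baseline before using it.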